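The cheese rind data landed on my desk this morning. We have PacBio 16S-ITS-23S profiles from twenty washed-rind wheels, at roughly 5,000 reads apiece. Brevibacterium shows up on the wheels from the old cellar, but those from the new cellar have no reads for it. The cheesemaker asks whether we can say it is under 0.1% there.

I cannot say that yet. The 3/N rule assumes even recovery, and this assay can miss a genus at 10% or more, whatever the old cellar's positives suggest.

I will put the same DNA through short-read 16S with different primers, positive controls and extraction blanks. A clear signal above the blanks overturns the zero; otherwise, that test's validated detection limit sets the ceiling. Labs' experiences differ, so I will also check our workflow with a mock community of rind strains. Meanwhile, my answer is "not detected, abundance unknown."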